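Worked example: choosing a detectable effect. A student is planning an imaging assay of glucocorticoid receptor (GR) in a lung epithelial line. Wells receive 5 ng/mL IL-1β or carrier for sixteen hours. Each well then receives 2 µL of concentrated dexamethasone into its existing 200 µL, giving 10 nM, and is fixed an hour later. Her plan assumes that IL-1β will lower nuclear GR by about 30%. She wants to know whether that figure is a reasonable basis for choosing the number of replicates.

A hasty answer would reject her figure on the grounds that overnight pretreatment alone does little to nuclear GR, and would thereby misread her schedule. That objection applies when the overnight medium is replaced with medium containing only steroid. Inhibition appears to need both earlier exposure and continued signaling, so removing IL-1β can hide it.

Here the dexamethasone goes into the existing medium and dilutes the cytokine by only about 1%. Exposure continues until fixation, which is the schedule for which a reduction of about 30% is expected. She can proceed as planned.

She should include vehicle and cytokine-only wells, and express each result as 100 × nuclear intensity with cytokine and steroid / nuclear intensity with steroid alone. The planning value is about 70. Replicate number then follows from an ordinary power calculation, using her assay's variation between independent experiments. Because the expected size rests on one cell line, she should allow for a somewhat smaller effect and check it in a pilot. Nuclear and cytoplasmic intensities should be reported separately.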